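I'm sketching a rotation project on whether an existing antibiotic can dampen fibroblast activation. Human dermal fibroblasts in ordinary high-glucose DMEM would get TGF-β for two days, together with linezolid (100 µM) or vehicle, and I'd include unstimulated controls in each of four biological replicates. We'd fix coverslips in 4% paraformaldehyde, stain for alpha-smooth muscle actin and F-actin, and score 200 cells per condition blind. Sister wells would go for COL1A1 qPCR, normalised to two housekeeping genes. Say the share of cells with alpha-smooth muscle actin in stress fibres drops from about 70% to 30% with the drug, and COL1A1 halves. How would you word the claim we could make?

I'll begin with what the measurements respond to. The imaging reports whether a cell has built alpha-smooth muscle actin into stress fibres, and the qPCR reports collagen transcript relative to reference transcripts. If linezolid did nothing to activation, I'd expect about 70% positive cells and unchanged COL1A1, unless something else were lowering both.

Could it simply be killing cells? Both readouts are normalised, so uniform cell loss would lower neither. To go from 70% to 30% by selective death, about four-fifths of the activated cells would have to disappear while the others survived, removing more than half the culture. Alternatively, a large share would have to be too sick to maintain fibres. Either should be conspicuous on the coverslips, as sparse or rounded cells with collapsed F-actin. It is also unlikely here. Linezolid inhibits mitochondrial translation at this concentration, but existing respiratory complexes take time to turn over, and fibroblasts in high glucose can lean on glycolysis for two days. Somewhat slower growth is plausible, but wholesale death is not. I'd record nuclei per field from the same images to document that.

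Could the drug merely disrupt actin fibres and so hide the marker? The F-actin channel would reveal general disruption, and the fall in COL1A1 provides separate evidence that the activation programme itself is reduced. Two different readouts moving together make a staining or structural artefact a poor explanation.

I'd therefore write: "In cultured human dermal fibroblasts, co-treatment with 100 µM linezolid attenuated TGF-β-induced myofibroblast differentiation over 48 hours, reducing the proportion of cells with alpha-smooth muscle actin-positive stress fibres from about 70% to 30% and lowering COL1A1 mRNA by about half." I'd report the unstimulated values alongside it. That claim stands, with mitochondrial mechanism, collagen deposition and reversal of established activation left as follow-up questions.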